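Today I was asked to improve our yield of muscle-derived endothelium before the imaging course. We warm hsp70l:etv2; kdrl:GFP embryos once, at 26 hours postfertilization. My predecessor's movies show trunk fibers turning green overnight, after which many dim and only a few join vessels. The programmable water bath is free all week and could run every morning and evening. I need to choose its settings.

My first impulse is to top up the dimming fibers. But embryos use Etv2 only briefly to specify endothelium, and driving it again and again can wipe out what a single pulse achieves. That holds even though kdrl is a direct target. Four shocks at half-day intervals should leave me virtually no ectopic GFP, whereas one gives a strong response. Those dimming cells could be reverting or dying.

I will keep one 30-minute shock at 38.5°C as the default. Since the case against repetition rests on qualitative evidence at one spacing, I will check it by splitting a clutch into one, two and four shocks, 12 hours apart, all beginning at 26 hours and scored at 72. Each group gets equally heated noncarrier siblings. Weak native vessels or swollen hearts in carriers alone would implicate Etv2 itself. For better survival, I will look at VEGF signaling.

The course's human stem cell demonstration needs its own pilot. Days of steady ETV2 can convert those cells, so I will try that both with and without a washout.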